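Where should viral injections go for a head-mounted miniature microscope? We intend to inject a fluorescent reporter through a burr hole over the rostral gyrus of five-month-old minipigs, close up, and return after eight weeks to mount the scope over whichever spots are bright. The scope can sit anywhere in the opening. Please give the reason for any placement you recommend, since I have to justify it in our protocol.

Inject toward the midline side, avoiding the sagittal sinus and cortical vessels, and map each spot against those vessels. In young minipigs, lateral sites end up under bone within 1–3.5 months while medial sites remain visible. That comes from limited observation, with no safe margin established, and the cause is unsettled. The growing skull might shift relative to the brain, or healing bone might narrow the hole. Before mounting the scope, locate each spot on your map. If bone covers one, extend the hole, resecure the window and check fluorescence before rejecting it.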